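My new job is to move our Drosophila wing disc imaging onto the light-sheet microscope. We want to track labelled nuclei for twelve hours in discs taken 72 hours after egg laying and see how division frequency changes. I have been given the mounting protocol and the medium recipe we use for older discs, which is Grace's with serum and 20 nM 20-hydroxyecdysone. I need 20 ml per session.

Gentler illumination will not fix a medium that suits young discs poorly. Adenosine outside the cells can suppress division while the tissue still looks fine, so I will include adenosine deaminase at 8.3 ng/ml, or 16.6 µl of fresh 10 µg/ml solution per session. The gain is reported but its size is unknown, so my pilot will count late mitoses in siblings with enzyme or vehicle. Until then, I will not attribute any decline to developmental timing or lack of insulin. Methoprene stays out, as it apparently adds nothing.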